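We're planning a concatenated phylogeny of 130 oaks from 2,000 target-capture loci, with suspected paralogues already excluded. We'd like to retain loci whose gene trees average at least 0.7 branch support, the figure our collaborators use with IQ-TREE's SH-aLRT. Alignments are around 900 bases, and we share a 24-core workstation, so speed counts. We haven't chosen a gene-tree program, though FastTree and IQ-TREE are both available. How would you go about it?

With capture data people usually worry first about paralogy, which you have already addressed. The less visible issue is that you have fixed the passing score before choosing who does the scoring. How strict a threshold is depends on the method behind the numbers, so a choice made purely for speed can also decide how much gets through.

In bacterial datasets full of close relatives, FastTree's SH-like supports average far above IQ-TREE's SH-aLRT supports. A 0.7 filter that would halve the loci can end up removing very few. The reason is probably FastTree's less well-fitting model, and its treatment of identical sequences and tiny branches may contribute. I can't give you the gap for oaks, but I'd suspect one. You could keep many loci your collaborators would reject while believing you had matched their standard.

Treat 0.7 as an IQ-TREE figure, then. My first choice would be `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, one locus on each free core, with `-mset` to shorten the model list if necessary. Average the internal supports, zeros and all, and divide by 100.

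Time that on about 50 representative loci. If the full job looks unaffordable, run the same 50 through `FastTree -nt -gtr -gamma` in double precision and find the cutoff that best mimics IQ-TREE's keep-or-drop decisions. It will probably be higher. This calibration is reasonable but unproven, so check it on loci you didn't use to set it. If the two programs order the loci very differently, no cutoff will reconcile them, and you should give IQ-TREE the extra time.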